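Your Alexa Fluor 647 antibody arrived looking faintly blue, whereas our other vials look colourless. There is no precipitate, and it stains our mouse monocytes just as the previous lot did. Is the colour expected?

Yes, a faint blue colour is expected. Alexa Fluor 647 absorbs red and orange light, so its solutions look blue when there is enough dye present. With no precipitate and staining that matches your previous lot, there is no sign of a problem, and you can carry on using it.

Your other vials may look colourless because they are more dilute or carry dyes that are less obvious to the eye. If the previous lot also looked paler, a small difference in dye per antibody, concentration or fill volume could account for it. Compare the concentrations on the two labels, and if they differ, adjust the volume to keep the same amount of antibody per test.

Store the vial as the datasheet directs, normally at 2 to 8 °C, protected from light and unfrozen. A brief spin before opening will recover any liquid caught in the cap.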